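## Rosetting parasites can bind endothelium yet test negative

To measure *Plasmodium falciparum* adhesion, you usually incubate mature trophozoites with endothelium for an hour, wash and count. In that assay, the rosetting line IT/R29 binds HBEC-5i brain endothelium at near-background levels. After static overnight coculture from ring stage, it binds roughly eight times as much.

The likely reason is that rosettes shield infected cells from endothelial receptors, whereas rings make contact before rosettes form. However, the gain belongs to the whole protocol, and gentler washing, longer undisturbed contact or medium without human serum could also explain it.

Removing rosettes first brings its own problems, although the evidence is anecdotal. Magnetically purified mature IT/R29 cells stick to each other instead of the endothelium, and mechanically disrupted rosettes re-form.

## Start with rings and wash by gravity

For IT/R29, use overnight coculture. Suspend unpurified rings at 5% parasitemia and 1% hematocrit in HBEC-5i medium (supplemented DMEM-F12 with 10% fetal bovine serum). Add 500 µl per well to monolayers over 70% confluent in eight-well chamber slides, and leave them overnight at 37°C in 5% CO₂.

Make gravity washing your default. Anecdotally, washing in a staining jar dislodges bound cells, while gravity washing preserves them. Remove the chambers and rest the slide face down on tube lids for 30 minutes in a 90-mm dish containing 10 ml of warm, bicarbonate-free RPMI at pH 7.2. A nonbinding control should clear, but retaining a strong binder doesn't prove the wash is gentle enough.

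Expect fewer bound cells than with strong binders such as FCR3-CSA. They cluster on occasional endothelial cells, so count ten fields.

## Choose the starting stage for your line

The ring-start advantage holds for IT/R29 on HBEC-5i and, anecdotally, for TM284R+. Ring-start IT/R29 also binds primary lung and, at lower levels, primary brain endothelium. The knobless rosetting line IT/PAR+ binds in neither assay, and the advantage isn't established for clinical isolates or cytokine-activated endothelium. The nonrosetting lines FCR3-CSA and HB3-HBEC show no clear gain, so the one-hour assay is still right for them.

Results with this approach differ between labs, so check it with your own line. Compare overnight ring and one-hour trophozoite starts using the same medium, the same gravity wash and no agitation, with binding and nonbinding controls.

If rings give clearly better binding, use overnight coculture. If both starts bind similarly above background, keep the short assay under those conditions. If neither binds while the positive control does, check for losses during washing before trying another endothelium or parasite line.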